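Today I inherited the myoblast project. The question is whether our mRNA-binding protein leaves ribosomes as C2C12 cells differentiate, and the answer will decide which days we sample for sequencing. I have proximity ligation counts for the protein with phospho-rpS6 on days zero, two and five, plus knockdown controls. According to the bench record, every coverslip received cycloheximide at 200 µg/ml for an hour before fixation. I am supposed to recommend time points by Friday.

These dots arise where two antibody-bound epitopes lie close together in a fixed cell, so they describe the cell after its hour in drug. That matters because keeping ribosomes on mRNA need not keep our protein beside them. So much cycloheximide for so long can remove much of the signal and induce eIF2α phosphorylation, a sign that initiation has stopped. Simply plotting the counts could confuse differentiation with each stage's response to the drug. I need a repeat before choosing days.

First, I will treat each stage with 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix straight away. This is the essential change. I will not swap in untested emetine, which can also cost signal despite being irreversible.

Second, each stage gets vehicle-only and knockdown coverslips. Fixation alone may capture the association.

Third, the old treatment becomes a disruption control, with puromycin in another arm. Both should give markedly fewer dots if the association requires ongoing translation.

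Fourth, I will blot matched cultures for phosphorylated and total eIF2α, our protein, and phosphorylated and total rpS6. Differentiation could change the counts just by changing epitope levels.

Fifth, I will calculate (treated − knockdown)/(vehicle − knockdown) from dots per cell within each stage. I will keep the short treatment only if this is near one and eIF2α phosphorylation matches that stage's vehicle. Failing that, I will cut the time or dose, or drop the drug.

Sixth, I will run sucrose gradients, looking for the protein in polysome fractions after mild cycloheximide and its departure after puromycin.

The basis for these conditions is a single protein, and ours may differ. I cannot say whether dose or time matters more, or whether eIF2α phosphorylation causes the loss. On Friday I will explain that the sequencing days should wait for the repeat.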